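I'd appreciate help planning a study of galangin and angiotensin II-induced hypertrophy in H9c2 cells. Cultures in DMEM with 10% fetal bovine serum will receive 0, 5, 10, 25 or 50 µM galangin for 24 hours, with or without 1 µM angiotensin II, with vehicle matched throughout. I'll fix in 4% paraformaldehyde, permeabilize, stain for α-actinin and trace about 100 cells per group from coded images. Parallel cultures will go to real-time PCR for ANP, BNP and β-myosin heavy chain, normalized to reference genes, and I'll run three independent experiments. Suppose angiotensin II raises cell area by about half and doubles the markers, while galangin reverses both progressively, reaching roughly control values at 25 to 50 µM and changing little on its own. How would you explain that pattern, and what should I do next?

My first thought is whether 25 to 50 µM galangin could be injuring the cells, since sick cells shrink and might pass for protected ones. To explain this pattern, though, toxicity would have to remove about a third of the stimulated cell area and halve the normalized markers. Injury that large should also show with galangin alone, which changes little. General RNA loss would largely cancel on normalization, and serum binding lowers the free dose. Toxicity arising only with angiotensin II is possible, but I find it unlikely to bring both readouts neatly back to baseline.

I would therefore read this as concentration-dependent inhibition of angiotensin II-induced hypertrophy, with morphology and fetal gene expression agreeing. Reduced oxidant signalling and weaker ERK, Akt or calcineurin-NFAT activation are plausible explanations, although these data cannot choose among them.

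Next I would take 25 µM forward, recording nuclear counts and LDH release alongside, and measure ERK and Akt phosphorylation within the first hour, plus NFAT translocation. Losartan would confirm AT1 receptor dependence, and reactivating whichever pathway galangin suppresses would test causality. Since H9c2 cells are proliferating myoblasts, I would then confirm the effect in primary cardiomyocytes, adding phenylephrine to see whether protection extends beyond angiotensin II.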